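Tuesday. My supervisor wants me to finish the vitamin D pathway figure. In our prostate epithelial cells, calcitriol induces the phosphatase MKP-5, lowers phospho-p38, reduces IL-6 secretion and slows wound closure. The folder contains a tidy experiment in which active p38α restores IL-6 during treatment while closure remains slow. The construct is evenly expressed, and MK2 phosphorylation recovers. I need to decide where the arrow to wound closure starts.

My first impulse is to draw it around p38, since IL-6 shows that the construct works. But it works as p38α. Any relative that MKP-5 inactivates is still off, and closure could belong to that relative. MK2 is shared with p38β, so its recovery settles nothing. Repeating the rescue would only reproduce the ambiguity.

First, I will establish which of the four isoforms these cells express and which lose activity under calcitriol. If only p38α is affected, this concern disappears.

Second, I will inhibit the family without calcitriol, using two distinct compounds. I must check coverage, because SB203580 misses p38γ and p38δ. If both slow closure, another isoform becomes my leading suspect.

Third, I will knock down the vitamin D receptor and MKP-5 in turn during treatment. A weaker effect on closure would place it downstream of them. MKP-5 also acts on JNK, so this cannot establish p38's involvement alone.

Fourth comes the experiment that deserves most of my time. I will knock down each expressed isoform separately, blot for its relatives to confirm that they are spared, and measure IL-6 and closure side by side. If the work is divided, IL-6 should follow p38α and closure should follow another member. If the single knockdowns do nothing, I will combine them to look for redundancy. I cannot borrow these assignments from another cell type.

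Fifth, I will express the implicated isoform in active form under calcitriol. Knockdown tells me that closure needs it, while rescue tests whether its inhibition explains the hormone's effect.

If steps two through four agree, I can write that calcitriol probably acts through that isoform. I will favor another pathway if verified family-wide inhibition leaves closure intact or restoring all relevant isoforms fails. Meanwhile, the arrow stays dashed, and the legend will say that p38α was insufficient and family involvement is unresolved.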